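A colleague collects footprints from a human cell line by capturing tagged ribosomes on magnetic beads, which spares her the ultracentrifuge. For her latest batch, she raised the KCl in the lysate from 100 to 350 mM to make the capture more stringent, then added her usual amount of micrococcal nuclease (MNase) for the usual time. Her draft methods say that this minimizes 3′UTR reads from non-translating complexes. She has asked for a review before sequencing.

The change probably does the reverse. The salt was present during digestion, and 3′UTR footprints resist salt while being readily lost to MNase. Their share tends to be greater at 350 mM than at 100 mM, perhaps because the enzyme slows down. Beads will not fix this, since the fragments can copurify with tagged ribosomes. To reduce them, she should return to 100 mM or digest more heavily. Because other groups' experience is mixed, she should titrate MNase at both salts on one divided lysate and compare 3′UTR reads as a fraction of mRNA reads.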